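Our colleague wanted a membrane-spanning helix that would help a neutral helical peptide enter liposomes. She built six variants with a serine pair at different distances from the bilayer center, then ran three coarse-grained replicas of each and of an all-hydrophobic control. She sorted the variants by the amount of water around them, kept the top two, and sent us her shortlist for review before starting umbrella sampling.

Water accumulates most around polar residues partway into a bilayer. Near the center, they instead remove tails while staying dry, which also lowers the crossing barrier. She may therefore have discarded her best variant.

She should average the number of tail beads within 0.5 nm of the midplane and 2.0 nm laterally of the helix. The shortfall from the control should set the order, with water breaking ties and deeper placement deciding anything within replica error. Because findings elsewhere are mixed, her umbrella sampling should test the new favorites against the wettest variant.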